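Leave out a condition on which something depends, and your test will underrate it. Consider a peptide that detaches a sodium channel from its anchor. In resting sensory neurons it looks inert, yet in sensitized neurons it lowers sodium conductance. Sensitization probably sends extra channels to the surface, where they need anchoring to stay.

Or consider the gel used to add blood vessel cells to brain organoids. Tested alone, dense gel supports hardly any networks. Around an organoid it works, because it degrades and delivers the cells to the tissue, where they connect. Both simplified tests leave out what would let the candidate perform.

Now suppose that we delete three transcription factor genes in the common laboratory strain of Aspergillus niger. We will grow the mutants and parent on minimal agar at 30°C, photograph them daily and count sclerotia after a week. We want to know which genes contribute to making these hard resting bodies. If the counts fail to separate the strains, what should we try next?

Before deleting more genes, notice that every strain is being judged in one undemanding setting. A component cannot show its worth in a process that never starts. Our minimal plate corresponds to the resting neuron, or the gel with no tissue inside. The parent makes essentially no sclerotia there, so even an indispensable gene will look irrelevant.

The analogy tells us to seek a missing condition, but it cannot tell us which. For this fungus, Triton X-100 works, and nobody knows why. Nor can we just add it to our existing recipe, since induction fails on minimal and complete media.

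So next, pour malt extract agar with 1% (v/v) Triton. Spread about 25–100 conidia per plate, incubate at 30°C, and count sclerotia per well-separated colony on day 6. Put the parent on the same batch, and trust a mutant's zero only if the parent responds and the mutant grows adequately.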